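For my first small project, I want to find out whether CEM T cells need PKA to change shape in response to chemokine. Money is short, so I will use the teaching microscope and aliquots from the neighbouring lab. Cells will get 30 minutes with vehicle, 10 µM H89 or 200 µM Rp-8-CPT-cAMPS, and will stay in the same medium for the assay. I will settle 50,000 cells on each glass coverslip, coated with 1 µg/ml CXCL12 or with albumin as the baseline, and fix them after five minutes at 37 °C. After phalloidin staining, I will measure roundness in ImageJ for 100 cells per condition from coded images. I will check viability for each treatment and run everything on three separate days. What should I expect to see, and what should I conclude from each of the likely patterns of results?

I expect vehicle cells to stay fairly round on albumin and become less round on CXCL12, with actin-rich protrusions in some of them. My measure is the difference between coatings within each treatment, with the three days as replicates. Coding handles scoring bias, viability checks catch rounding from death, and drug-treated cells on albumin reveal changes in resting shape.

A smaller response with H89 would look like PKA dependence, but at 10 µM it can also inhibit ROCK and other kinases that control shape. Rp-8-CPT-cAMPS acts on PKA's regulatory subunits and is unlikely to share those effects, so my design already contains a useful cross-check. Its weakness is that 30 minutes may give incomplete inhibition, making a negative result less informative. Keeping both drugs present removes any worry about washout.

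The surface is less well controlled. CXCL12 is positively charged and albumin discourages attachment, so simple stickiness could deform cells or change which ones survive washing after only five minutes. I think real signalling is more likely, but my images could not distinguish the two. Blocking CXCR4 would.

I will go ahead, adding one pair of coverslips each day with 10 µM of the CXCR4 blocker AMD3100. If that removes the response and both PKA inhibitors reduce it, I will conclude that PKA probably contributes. If only H89 works, I need to ask whether the Rp compound could fail even though PKA matters. It competes with cAMP, so its effect depends on how much cAMP the stimulated cells contain, whereas H89 competes with ATP. CXCR4 couples to Gi, but that does not tell me the net cAMP level during these five minutes. Should a strong CXCL12 coating raise it, the stimulus itself could overcome my more selective drug. That is only a possibility, but it predicts the same images as H89 acting on ROCK.

I will therefore call that pattern unresolved and repeat it with about threefold less CXCL12 and the same antagonist dose, making sure that vehicle cells still respond. Inhibition on the weaker coating would support a role for PKA, while continued failure would need a PKA activity measurement to interpret. An Rp-only effect is inconclusive, and two negatives cannot exclude PKA without proof of inhibition. If vehicle cells show no CXCR4-dependent response, the question remains untested.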